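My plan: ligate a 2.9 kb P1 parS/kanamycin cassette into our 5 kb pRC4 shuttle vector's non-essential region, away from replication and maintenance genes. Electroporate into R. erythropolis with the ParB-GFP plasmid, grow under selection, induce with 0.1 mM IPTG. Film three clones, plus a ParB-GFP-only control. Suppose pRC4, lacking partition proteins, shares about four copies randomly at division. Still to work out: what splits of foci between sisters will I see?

Let's ride along with one plasmid. We have grown it from 5 to 7.9 kb, but its replication and maintenance genes are intact, and parS alone provides no partition machinery. The insertion would have to change copy number or mobility substantially to alter the pattern, which is unlikely at this site.

Now we induce, and ParB-GFP gathers on parS. Without P1 ParA, nothing actively positions the plasmid. Abundant ParB can pair plasmids or silence nearby genes, so we should check that focus counts hold at lower induction, but modest labelling will probably preserve variable inheritance.

Then the septum closes, and our plasmid stays on whichever side it occupies. An empty daughter will eventually stall under kanamycin, but we will already have filmed its birth, provided we score at division.

With four independent copies at division, we expect 2:2 in 37.5% of divisions, 3:1 in 50% and 4:0 in 12.5%, counting either orientation. So we should see a mixture, with unequal splits outnumbering equal ones and occasional sisters with no focus. Copy number variation and overlapping spots will blur those fractions and add splits such as 2:1 and 1:1, so we should record focus brightness too.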